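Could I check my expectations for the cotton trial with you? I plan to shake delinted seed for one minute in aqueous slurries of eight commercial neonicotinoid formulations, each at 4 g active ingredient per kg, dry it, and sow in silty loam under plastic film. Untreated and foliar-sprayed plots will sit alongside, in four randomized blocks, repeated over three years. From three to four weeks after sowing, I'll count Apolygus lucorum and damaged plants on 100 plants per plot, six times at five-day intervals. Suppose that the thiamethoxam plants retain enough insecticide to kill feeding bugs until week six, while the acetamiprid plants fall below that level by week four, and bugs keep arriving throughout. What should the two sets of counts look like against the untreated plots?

Let's draw the timeline first. Six counts span 25 days, so we sample from about day 21 to 46, or day 28 to 53. Acetamiprid stops killing by day 28 and thiamethoxam around day 42. We therefore see at most the tail of acetamiprid's protection, but three to five counts within thiamethoxam's.

Now, what else differs from the untreated plots? The coated seed has been wetted and dried with a formulation, and if that thinned the stand, arriving bugs could crowd onto fewer plants. Counting 100 plants wouldn't cancel that. But even a 10% stand loss would raise bugs per plant by only about 11%, and we'd need to lose roughly half the stand to hide a halving of bug numbers. A one-minute slurry at 4 g per kg is an ordinary cotton treatment, so injury on that scale is unlikely, and an emergence count would reveal it.

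Next, do arrivals cancel? Randomized blocks should spread them about evenly, but newcomers can be counted before they die, and they must feed to get a dose. That puts a floor under both bugs and damage in protected plots. To erase the difference, bugs would have to leave untreated plants about as fast as they die on treated ones. That's unlikely, especially for nymphs, which cannot fly away.

So we expect thiamethoxam counts to sit clearly below untreated, though above zero, until about week six, then climb towards them as new arrivals survive. Acetamiprid may show a benefit in the first count or two if we start at week three, but little if we start at week four, and should then approach the untreated curve. Damage should follow the same order with a lag, because old injury stays visible: thiamethoxam lowest, probably even at the last count, and acetamiprid close to or slightly below untreated.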